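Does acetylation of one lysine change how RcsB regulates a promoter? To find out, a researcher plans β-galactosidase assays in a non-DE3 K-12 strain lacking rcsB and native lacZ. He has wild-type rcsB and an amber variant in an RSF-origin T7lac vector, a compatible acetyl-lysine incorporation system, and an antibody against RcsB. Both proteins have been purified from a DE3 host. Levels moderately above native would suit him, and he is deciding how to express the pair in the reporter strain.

Both genes are already on a high-copy vector with a lac operator, and a reporter assay needs little regulator.

**1. Does the missing T7 polymerase force him to change vectors?**
No. Although one might predict silence or a constant trickle, this kind of plasmid can deliver IPTG-dependent expression exceeding the chromosomal level. Support comes from a narrow set of conditions, so he should run a pilot and switch vectors if protein is undetectable or uninducible.

**2. What should the pilot involve?**
He should grow transformants with the incorporation system and acetyl-lysine at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. At OD600 0.6, he should harvest them and quantify full-length RcsB by immunoblot relative to total protein, including cells with native rcsB for reference.

**3. Should both constructs receive the same dose in the final assay?**
They should only if their bands agree. Amber suppression lowers yield, so the variant may need far more IPTG, and an early amber codon may yield nothing detectable. He should pair doses by abundance and run empty vector at both. Otherwise, a protein shortage could pass for an effect of acetylation.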